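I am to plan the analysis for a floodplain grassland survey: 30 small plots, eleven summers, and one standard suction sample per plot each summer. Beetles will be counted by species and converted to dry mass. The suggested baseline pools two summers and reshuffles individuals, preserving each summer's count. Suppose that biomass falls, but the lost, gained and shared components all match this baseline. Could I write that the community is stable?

I should first ask whether this comparison could reveal the change I care about. Its reference is calculated from the before and after data together. A reference like that moves when the system moves, so a small gap between them says little about stability.

I can try an imaginary case in which every beetle species halves. The later count halves, the shuffle obediently gives that summer half as many beetles, and the expected excess loss is zero. I would be describing a collapse as noise. A match could only mean that I had detected no shift in proportions.

I need a baseline that never crosses from one summer to another. I'll split each sample's N beetles at random, giving A a Poisson-distributed number with mean N/2 and B the remainder, with neither left empty. Partitioning A against B and back again gives lag zero. I'll reuse those halves between summers, A against A and B against B, starting from each of the first five years. Losses that grow with lag while gains stay flat would point to real decline. I'll report them per half-sample, and won't call them extinctions, since a species may just have become too scarce to catch.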